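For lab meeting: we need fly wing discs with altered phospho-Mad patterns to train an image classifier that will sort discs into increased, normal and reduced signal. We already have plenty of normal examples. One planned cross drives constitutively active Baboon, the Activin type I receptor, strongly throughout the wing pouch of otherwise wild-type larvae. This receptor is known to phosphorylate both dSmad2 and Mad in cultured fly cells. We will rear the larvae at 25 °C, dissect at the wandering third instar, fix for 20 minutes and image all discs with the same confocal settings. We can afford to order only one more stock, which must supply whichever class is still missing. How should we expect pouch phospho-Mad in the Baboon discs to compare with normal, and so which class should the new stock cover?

The tempting expectation is increased signal, since Baboon can phosphorylate Mad. But pouch phospho-Mad is already driven strongly by Dpp through Thickveins, so what matters is whether Baboon adds more phosphorylation than it displaces.

The addition may be small. Your larvae have normal dSmad2, Baboon's preferred substrate, which should compete with Mad for the receptor. Activity in cultured cells shows that the reaction is possible, but not that it is efficient in a disc.

The loss could be substantial. Baboon and Thickveins share the type II receptor Punt, and activated type I receptors generally still associate with a type II partner. Abundant Baboon could therefore draw Punt into complexes that mostly phosphorylate dSmad2, leaving less for Dpp signalling. Strong expression makes that more likely.

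Could strong expression instead overwhelm dSmad2 and leave spare receptor for Mad? Possibly, especially at the pouch edges where normal signal is low, but centrally you would still be trading an efficient Mad kinase for a poorer one. Could feedback restore a normal pattern? Lower signalling reduces the inhibitor Dad and raises Thickveins, which may cushion the fall, but neither replaces Punt. Fixation and imaging are unlikely to reverse the result, provided your normal examples were handled identically.

The choice of stock follows from this balance. If Baboon lowers the signal, ordering Dad or a thickveins knockdown would give you two reduced classes and no increased one.

I expect reduced pouch phospho-Mad, most visibly as weaker central stripes, so I would use the new stock for the increased class, with UAS-driven constitutively active Thickveins. My confidence is about 70%, because competition for Punt is an inference and I do not know how limiting it is with your driver. As a precaution, stain a few Baboon discs alongside driver-only controls before placing the order, and assign their class from the measured signal.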